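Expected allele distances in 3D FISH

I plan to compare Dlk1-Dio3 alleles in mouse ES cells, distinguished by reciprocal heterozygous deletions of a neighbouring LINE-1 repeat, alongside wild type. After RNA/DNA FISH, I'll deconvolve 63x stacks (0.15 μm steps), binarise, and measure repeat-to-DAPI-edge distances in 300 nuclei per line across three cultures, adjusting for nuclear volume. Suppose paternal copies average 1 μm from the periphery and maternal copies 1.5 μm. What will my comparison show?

I'll start with what the processing does besides reveal the locus. Fixation, detergent, hot formamide and mounting can shrink or flatten nuclei, while DAPI's preference for AT-rich chromatin affects where thresholding puts the edge. To invent a 0.5 μm gap, though, these would have to act very differently between lines. With identical handling and volume adjustment, I expect mostly shared error. Axial blur is coarser than the 0.15 μm steps, but centroids averaged over 300 nuclei can resolve this difference.

The deletion is also a label that might have side effects. However, the repeat probe reports the intact chromosome, so the measured copy is unedited. An effect from the other homologue seems unlikely, and wild type checks for it. Cross-hybridisation to other LINE-1 elements would be obvious, since you should see one spot per heterozygous nucleus and two in wild type, allowing for replication doublets.

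I expect the comparison to show paternal copies about 0.5 μm closer to the periphery. The maternal-deletion line reports the paternal copy at about 1 μm, the paternal-deletion line reports the maternal copy at about 1.5 μm, and pooled wild-type alleles should average roughly 1.25 μm, with broadly overlapping distributions.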